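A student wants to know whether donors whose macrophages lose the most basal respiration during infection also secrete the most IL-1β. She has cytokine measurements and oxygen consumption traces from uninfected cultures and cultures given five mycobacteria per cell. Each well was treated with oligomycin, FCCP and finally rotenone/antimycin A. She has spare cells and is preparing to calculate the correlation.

1. She should first rerun with matched wells receiving vehicle in place of FCCP. Why?

After FCCP, infected cells can consume more oxygen under rotenone/antimycin A than at baseline. Subtracting that rate makes basal respiration and leak negative.

2. What should she correlate?

For each donor and condition, she subtracts the FCCP-free wells' mean rotenone/antimycin A minimum from the last baseline, using normalized rates. She correlates the uninfected-minus-infected difference with IL-1β.

3. Can she trust her earlier positive values?

Not yet, because smaller rises could reorder donors. Evidence is sparse, so she should compare endpoints under both treatments.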